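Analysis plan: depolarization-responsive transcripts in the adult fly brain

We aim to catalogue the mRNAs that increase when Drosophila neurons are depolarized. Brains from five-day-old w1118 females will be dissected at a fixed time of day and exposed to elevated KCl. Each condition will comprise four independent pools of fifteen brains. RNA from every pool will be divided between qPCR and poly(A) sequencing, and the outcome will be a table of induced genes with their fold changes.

The primary harvest will follow 90 minutes of continuous KCl exposure, with immediate lysis. We will not borrow the 60-minute interval used for optogenetic and thermogenetic firing, because induction by KCl is slower. An hour would be expected to leave hr38 and sr at only around twice baseline and yield a short catalogue made up largely of stress genes.

The treatment saline will contain 88 mM KCl, with an equimolar reduction in NaCl to hold osmolarity constant. Every harvest will have a time-matched normal-saline control, against which induction will be tested. Freshly dissected brains will show the effect of incubation itself. They will not be the sole baseline, since that would confound treatment with incubation stress.

The evidence for 90 minutes is limited and does not locate the peak. Material permitting, a pilot will therefore cover 60, 90 and 120 minutes. The final harvest will be fixed before the main collection as the earliest time at which activity markers clearly exceed controls and stress genes have ceased to dominate.

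Quality control will rely chiefly on hr38 qPCR. We will calculate the expected cycle shift as log2(fold change) and compare it with the variation among pools. A premature harvest would shift hr38 by slightly more than one cycle and sr by about half a cycle, which that variation could obscure.

If sequencing returns few genes, mostly heat-shock genes, with weak hr38 and sr, we will examine a later harvest before concluding that depolarization failed. Some stress signal may cancel against the matched controls, so its absence alone will not establish success.

Candidates will be confirmed with a second stimulus, since overlap among stimulation methods is small. We will use the preferred route to a large response: living flies expressing ChR2-XXL in all neurons will receive 30 seconds of 10 Hz blue light and be harvested at 60 minutes. Conclusions will cover whole-brain mRNA and will not extend to nascent RNA or individual cell types.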